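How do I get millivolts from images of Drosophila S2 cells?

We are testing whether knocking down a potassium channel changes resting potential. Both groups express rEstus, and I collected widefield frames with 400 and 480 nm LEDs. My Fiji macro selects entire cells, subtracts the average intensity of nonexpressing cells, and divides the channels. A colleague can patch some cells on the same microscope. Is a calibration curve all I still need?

Sensor inside a cell can be nearly invisible at 480 nm while fluorescing strongly at 400 nm, and it does not track plasma membrane voltage. Your macro would count that light, shifting cells toward positive values by varying amounts, potentially 10 mV or more. Nonexpressing cells have none of it to subtract.

Change the selection first. Using frames taken after the first second of light, draw a line around the 480 nm perimeter and match its thickness to the fluorescent edge. Switch to 400 nm and discard portions overlapping internal dots. Measure this single selection in both frames, subtract their respective backgrounds, and take F480/F400 as R.

Have your colleague clamp cells at the same bath pH, and select their perimeters likewise. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and solve for V, trusting only the sloping part.

This advice rests on qualitative HEK293T evidence, so compare the two wavelengths in both of your fly cell groups. If thickening the line inward decreases R, use a thinner one.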